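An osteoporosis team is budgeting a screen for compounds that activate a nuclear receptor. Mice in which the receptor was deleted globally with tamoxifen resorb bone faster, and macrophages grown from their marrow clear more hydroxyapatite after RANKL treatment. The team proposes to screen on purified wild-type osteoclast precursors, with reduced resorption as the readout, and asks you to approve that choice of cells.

**1. What does the screen assume, and do the data establish it?**
It assumes that the receptor acts within the precursors, which remains untested. Signals in the knockout animal may have primed or enriched these cells before harvest. That history could produce all the extra resorption, leaving the screen aimed at the wrong cell type.

**2. What should precede approval?**
Isolate macrophages from tamoxifen-naive floxed CreERt2 mice and Cre-negative littermates. Divide each batch between vehicle and 4-hydroxytamoxifen, starting at 300 nM for 72 hours. Check excision by genomic qPCR, then assay differentiation and resorption, including at submaximal RANKL. Subtract the treatment effect in Cre-negative cells from that in Cre-positive cells, and set the confidence interval against the original increase.

**3. Which outcome justifies the spending?**
Recovering the increase supports screening on precursors. A precise null despite efficient excision argues for locating the responsible cells with lineage-restricted Cre lines first. Those lines can also reveal intrinsic roles that culture misses. Evidence for carry-over is narrow, so test this receptor before assuming either answer.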